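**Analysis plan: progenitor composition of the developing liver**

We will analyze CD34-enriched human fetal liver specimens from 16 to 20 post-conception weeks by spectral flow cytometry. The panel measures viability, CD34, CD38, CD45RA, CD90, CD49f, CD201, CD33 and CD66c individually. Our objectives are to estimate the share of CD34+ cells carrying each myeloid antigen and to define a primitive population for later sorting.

These percentages arise from antibody binding to surface antigens whose distribution changes during development. In midgestation liver, CD66c and CD33 extend broadly across CD34+ cells, so equating positivity with commitment could inflate myeloid estimates.

We will allow for positive majorities and place thresholds using fetal fluorescence-minus-one controls, even if the main peak lies above them. Within each donor's CD34+CD38−CD45RA− cells, we will plot both antigens against CD90, CD49f and CD201, reporting percentage and intensity. Neither will become an exclusion marker unless it removes negligibly few phenotypic stem cells. Because prior evidence is only qualitative, we prespecify no expected frequency.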